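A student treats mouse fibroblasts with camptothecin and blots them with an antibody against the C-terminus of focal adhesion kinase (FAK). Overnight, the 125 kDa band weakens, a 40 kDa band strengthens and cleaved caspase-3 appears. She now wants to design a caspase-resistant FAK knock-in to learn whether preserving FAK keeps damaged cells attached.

**1. Which aspartate should she mutate first?**

She should not choose one yet, because her design assumes that the small band is cut from FAK. DNA damage can induce FAK-related non-kinase (FRNK), a roughly 40 kDa protein made from an internal promoter and identical to FAK's C-terminal region. If FAK is lost independently, the blot mimics cleavage, even with caspases active.

**2. Which experiment should decide whether she builds the knock-in?**

She should repeat the treatment in cells lacking full-length FAK, alongside wild-type cells. The allele must disrupt an upstream exon and spare the FRNK transcription unit. A band induced there cannot be a FAK fragment. If the band instead requires FAK and disappears under verified caspase inhibition with QVD-OPh, mapping sites is justified.

**3. What could go wrong if she skips that test?**

Cells that induce FRNK will produce the band whichever aspartate she changes, sending her after further sites that may not exist. The mutant FAK might also be degraded by another route, so her attachment assay would never test the effect of preserving it.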